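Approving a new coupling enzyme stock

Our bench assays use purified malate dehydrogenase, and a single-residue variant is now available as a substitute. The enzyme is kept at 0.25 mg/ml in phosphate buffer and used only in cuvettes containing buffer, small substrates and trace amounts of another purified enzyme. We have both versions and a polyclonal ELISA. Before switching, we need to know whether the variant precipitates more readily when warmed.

A heat-loss curve reflects the medium as well as the protein. Crowding favours aggregation and can uncover defects invisible in buffer, so questions about cells call for testing both proteins with and without 30% Ficoll. Our enzyme only encounters dilute solutions, which makes the standard buffer comparison appropriate.

1. Prepare both versions at 0.25 mg/ml in their storage buffer, because aggregation depends on concentration and solution conditions.
2. Reserve aliquots at 4°C, so that each version has its own reference for full recovery.
3. Heat triplicates side by side for two hours. Scan 37–70°C to locate the transition, then sample every 2°C to define it.
4. Cool and centrifuge at 10,000 × g for 20 minutes to remove precipitate, then measure supernatant antigen.
5. Fit percentage recovery against temperature and report the difference in midpoints with its confidence interval, since noisy curves can conceal a meaningful gap.
6. Check activity at the working temperature, because soluble enzyme may be inactive. Approve the variant if both measurements meet our requirements.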